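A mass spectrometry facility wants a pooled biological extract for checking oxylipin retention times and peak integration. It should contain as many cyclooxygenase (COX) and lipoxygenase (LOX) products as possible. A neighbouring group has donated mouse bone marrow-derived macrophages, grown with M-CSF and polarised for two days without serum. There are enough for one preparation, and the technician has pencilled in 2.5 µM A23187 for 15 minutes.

**1. Will the planned treatment give a rich extract?**

It may not. Although A23187 works well in human and peritoneal macrophages, these cells can respond weakly, leaving minor products out of the pool. Sterile-filtered Staphylococcus aureus-conditioned medium is the better default because it tends to yield substantially more COX and 5-, 12- and 15-LOX products.

**2. How should the technician prepare the pool?**

She should cover each well of a six-well plate with 1.5 mL PBS containing 1 mM calcium chloride, add 15 µL conditioned medium (1% v/v), and incubate for 3 hours at 37 °C. Each supernatant goes into 3 mL ice-cold methanol with deuterated standards. After more than 2 hours at −20 °C, she can centrifuge, acidify, extract on C18 and combine the eluates.

**3. What should she verify before pooling?**

Evidence is limited and laboratories disagree, so she should confirm that each product class, normalised to protein, exceeds that in wells given 1% uninoculated broth. She also needs a viability check and a cell-free stimulus blank. Poor induction or cell loss calls for adjusting dose and time.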